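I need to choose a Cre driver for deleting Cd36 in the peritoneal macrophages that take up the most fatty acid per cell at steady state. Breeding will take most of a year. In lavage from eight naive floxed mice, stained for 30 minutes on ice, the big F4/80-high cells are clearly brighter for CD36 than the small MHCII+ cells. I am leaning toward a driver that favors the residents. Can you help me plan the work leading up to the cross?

The usual choice is the subset with the brightest CD36, but here that would probably commit you to the wrong cells. At steady state, small MHCII+CD206+ macrophages take up more BODIPY C16 than residents despite their weaker staining. MHCII-high cells also gain surface CD36 within 20 minutes at 37 °C, so your stain may miss receptor that becomes available during uptake. Settle the ranking before ordering mice.

1. Add CD206 to your panel so that you can resolve the MHCII+CD206+ population.

2. Run the uptake assay, which should decide the matter. Put one million cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red for 20 minutes at 37 °C. Wash twice in cold buffer with BSA, stain for viability and surface markers, and acquire at once. Pair the subsets by mouse to measure the gap.

3. Inspect the mitochondrial dyes. Expect higher potential at similar mass in the MHCII+CD206+ gate.

4. Fix and permeabilize spare cells, then stain metabolic enzymes for two hours at 4 °C with Fc block. CPT1A and SDHA should favor the small cells, while ACC1 and G6PD should favor residents.

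5. Look up Cd36 and Pparg in available transcript data. Both run higher in MHCII+ cells. When transcripts and enzymes agree, trust them over surface brightness.

6. Stain CD36 on one aliquot held on ice and another warmed for 20 minutes. Subtract background and divide warm by cold separately for each subset, since plentiful residents can hide a shift. A value above one suggests that your original stain understated availability.

If uptake follows the expected order, choose a driver that reaches MHCII+CD206+ cells and verify deletion in both subsets. Try CD36 blockade before breeding, because internalization is still a hypothesis and greater uptake alone does not show that CD36 is responsible.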